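A PCR band of perfectly normal size can come from a mutant fly. After a transposon is excised, a line may lack detectable protein, possibly because of a tiny lesion some distance away. Keep only the lines with shortened bands, and that mutant goes in the bin.

Now take an HIV antibody whose inhibition of a strain levels off at 35%. Require 50%, and you record the strain as resistant, although the activity is real. In both fields, a criterion drawn from conspicuous successes hides the quieter ones.

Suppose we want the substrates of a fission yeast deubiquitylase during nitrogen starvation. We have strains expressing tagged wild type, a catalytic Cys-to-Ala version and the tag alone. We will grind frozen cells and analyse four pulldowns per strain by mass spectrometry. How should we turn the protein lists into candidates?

You might demand enrichment with the dead enzyme, since it should grip what it cannot cut. That would be our shortened band, our 50%, and any substrate preferring active enzyme would be written off. Human UCHL3 has such a substrate, Ku80, which its mutant loses, probably because free ubiquitin sits in the way.

For yeast this is only a suspicion, so blot a pilot for mutant-specific mono- and di-ubiquitin. And unlike the antibody threshold, ours can't simply be lowered, because the difference may be reversed. Compare each bait with tag alone, starting at twofold and a 5% false discovery rate, and carry forward both sets, including proteins that only wild type recovers.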